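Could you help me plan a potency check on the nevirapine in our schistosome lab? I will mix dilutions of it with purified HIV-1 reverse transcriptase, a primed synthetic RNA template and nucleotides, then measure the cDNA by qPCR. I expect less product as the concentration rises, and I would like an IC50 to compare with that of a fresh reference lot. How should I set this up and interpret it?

The standard approach is to read inhibition from the fall in cDNA relative to vehicle. Its weakness appears in intact schistosome larvae given lentiviral vector, where nevirapine leaves the provirus signal undiminished although drug-free larvae show integration. Your reaction, however, contains purified enzyme and synthetic RNA. There is no worm that might keep the drug out and no particle that might bring ready-made cDNA, so the standard comparison is right.

1. Prepare about ten threefold dilutions of each lot, starting at 100 μM final concentration. Keep DMSO constant throughout, and run triplicates.

2. Include vehicle-only reactions to define full activity, reactions without reverse transcriptase to define background, and a no-template qPCR control.

3. Choose an enzyme amount and reaction time for which product accumulates linearly. Use identical template and nucleotide concentrations for both lots, since an IC50 depends on assay conditions.

4. Preincubate enzyme, primed template and drug for about ten minutes. Start the reactions with nucleotides, and stop them all after the same interval by heating.

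5. Dilute the products equally and run qPCR alongside a DNA standard curve. Convert cycle values to copies before doing any subtraction.

6. Calculate percent activity as 100 × (drug copies − background copies) ÷ (vehicle copies − background copies).

7. Fit a four-parameter logistic curve against log concentration, extending the range if either plateau is missing. Repeat with independent dilution series to estimate the uncertainty in each IC50.

You can take these curves at face value. A flat or right-shifted curve for your lot, beside a normal reference curve, points to a weak stock or a dilution error. Keep using your nevirapine if its IC50 matches the reference within the variation between repeats, and replace it if it is reproducibly weaker.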